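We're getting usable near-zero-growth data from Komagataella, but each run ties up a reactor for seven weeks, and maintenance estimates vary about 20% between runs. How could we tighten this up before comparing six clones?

I'd screen the six clones in short chemostats and take only the best two, plus the parent, into retentostats. With a 20% run-to-run standard deviation, triplicates only reliably resolve differences of about 50 to 60%, so comparing them all directly could cost eighteen runs and settle little.

First, refit your existing runs with one model that includes viability, sample withdrawals and measured feed rates. Fix the maximum yield from chemostat data, because it trades off against maintenance in the fit. This may remove some scatter without any new experiments. Also plot maintenance against days in chemostat, since a longer slow chemostat can raise Komagataella's maintenance and lower its viability during retention.

Then standardise the runs. Start from one frozen bank and switch every clone at the same point, after about seven volume changes (12 days at 0.025/h) with steady state confirmed. The safe upper limit isn't known, so if equipment is busy, inoculate later instead of holding the chemostat. Put the feed on a balance, assay each glucose batch and take triplicate dry weights on a fixed schedule. Aim for carbon recovery within 5%, and weigh wall growth at the end. Run clones in parallel, swapping reactors between replicates.

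To save time, start retention closer to the expected final biomass by using a richer chemostat feed and ramping it down over several days after the switch. Validate this once against your current protocol. Truncating old datasets will also show how early the estimate stabilises.

For the screen, compare productivity and yield at about 0.025 and 0.05/h, then start the retentostats from fresh cultures. Komagataella lowers its maintenance requirement near zero growth, so rankings may change. If maintenance itself is your selection criterion, use the shortened retentostat for all six.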